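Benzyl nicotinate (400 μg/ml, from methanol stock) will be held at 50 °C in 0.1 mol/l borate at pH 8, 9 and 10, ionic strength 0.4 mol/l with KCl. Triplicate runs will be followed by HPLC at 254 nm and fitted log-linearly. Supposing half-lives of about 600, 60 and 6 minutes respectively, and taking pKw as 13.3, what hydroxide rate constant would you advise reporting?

Hydroxide attacks the ester carbonyl of benzyl nicotinate, releasing nicotinate and benzyl alcohol. With about 1.9 mmol/l ester in 100 mmol/l buffer, the pH stays nearly constant, so loss is pseudo-first-order and k(obs) = ln 2/half-life. The supposed half-lives give 0.00116, 0.0116 and 0.116 min⁻¹. With pKw at 13.3, the corresponding hydroxide activities are 5.0 × 10⁻⁶, 5.0 × 10⁻⁵ and 5.0 × 10⁻⁴.

Could borate catalysis be inflating these rates? Its pKa is near 9, so the borate anion concentration rises roughly fivefold from pH 8 to 9 and less than twofold from 9 to 10. An appreciable borate or water contribution would therefore flatten the profile. These rates rise tenfold at both steps, as expected when hydroxide dominates.

Dividing each rate by its hydroxide activity gives the same value. I would report **k(OH) ≈ 230 l mol⁻¹ min⁻¹ (3.8 l mol⁻¹ s⁻¹)** at 50 °C and ionic strength 0.4 mol/l, stating the activity basis and pKw, with uncertainty taken from the triplicates.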